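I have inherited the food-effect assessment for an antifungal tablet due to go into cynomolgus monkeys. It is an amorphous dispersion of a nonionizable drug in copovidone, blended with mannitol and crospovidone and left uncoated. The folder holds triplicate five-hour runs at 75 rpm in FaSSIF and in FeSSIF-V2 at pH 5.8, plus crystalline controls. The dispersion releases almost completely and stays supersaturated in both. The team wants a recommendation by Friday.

My first question is whether one fed pH can stand for the animal. It can mislead when the carrier is enteric, particularly HPMCAS-HF. That polymer may release well at 5.8 yet hardly dissolve at 5.0–5.5, which a fed monkey's intestine can reach. The drug then sits in a damp matrix and may crystallize, making exposure smaller and much later. With that carrier I would cover pH 5.0 through 6.0 and look at the solids.

This tablet uses copovidone, though, which is neutral and has no pH threshold for dissolving. The drug does not ionize either, and there is no coating to hold it back. Nothing here would shut off release between 5.8 and 5.0, so extra acidic media are unlikely to change my answer.

I will use the standard pair as it stands. I will compare the release profiles, express each concentration relative to crystalline solubility in its own medium, and report no sign of a release failure under fed conditions. A meal may still shift the peak through slower stomach emptying. My recommendation is to proceed with the ordinary fed/fasted crossover.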